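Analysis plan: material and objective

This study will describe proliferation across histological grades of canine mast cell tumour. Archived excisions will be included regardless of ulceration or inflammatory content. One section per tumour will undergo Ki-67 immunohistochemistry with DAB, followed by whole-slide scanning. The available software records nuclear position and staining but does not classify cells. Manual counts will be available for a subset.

The primary endpoint will be strongly positive nuclei per mm² of tumour. Weak nonspecific staining of granulocytes can inflate any score that accepts all brown nuclei, whether expressed as a percentage or a density.

Whole-tumour outlines will exclude ulceration, adnexa, large vessels and lymphoid aggregates. Inflammation will be recorded relative to tumour cells as negligible (under 1%), mild (1–10%) or marked (over 10%).

Mean central nuclear DAB (0–255, darkest at 0) will initially be classed as strong (below 70), moderate (70–120), weak (120–170) or negative (above 170). Before being fixed, limits will be compared across protocols and scanners and calibrated on inflamed sections, so that the strong class excludes recognisable granulocytes and retains clearly labelled tumour nuclei.

Percent positive and all class counts will be secondary outputs, because the endpoint misses paler proliferating cells. Validation will use manual counts and overlays of granulocyte-rich regions. Markedly inflamed tumours will be flagged as unreliable and omitted in a sensitivity analysis. Hotspot cutoffs will not be applied. Tumour specificity will remain unconfirmed without KIT/Ki-67 double labelling.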